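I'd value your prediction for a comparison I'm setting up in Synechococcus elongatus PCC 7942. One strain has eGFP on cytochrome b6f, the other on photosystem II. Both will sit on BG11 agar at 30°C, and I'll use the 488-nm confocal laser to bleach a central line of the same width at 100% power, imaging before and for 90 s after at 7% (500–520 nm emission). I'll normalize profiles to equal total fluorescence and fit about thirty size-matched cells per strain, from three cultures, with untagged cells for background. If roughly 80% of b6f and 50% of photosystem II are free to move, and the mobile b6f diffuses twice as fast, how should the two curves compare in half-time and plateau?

Let's draw a rod roughly 3 µm long with a dark stripe across it. Standard photobleaching analysis was developed on large, nearly transparent animal cells, and it assumes a big unbleached reservoir, permanent bleaching and a steady background. We should check each.

Our reservoir is small, since the stripe might remove a quarter or more of the fluorescence. That would lower raw recovery, but normalizing each profile to equal total fluorescence corrects for it, along with uniform fading during imaging. Matching cell size and stripe width gives both strains the same geometry.

Next, eGFP can return from a reversible dark state, which would look like molecules moving in. To obscure a 30-point difference in plateau, that return would have to account for much of the bleach. After a strong bleach it is usually a minor component, and with the same fluorophore and illumination it should lift both curves similarly. We can measure it by bleaching whole cells, leaving no bright pool to diffuse in.

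Finally, these cells are pigmented, and intense light could change their background. The 500–520 nm window excludes nearly all chlorophyll and phycobilin emission, so we expect a small correction. Putting the untagged cells through the same bleach will capture it.

We therefore expect b6f to recover with about half the half-time of photosystem II, and to level off at about 80% of the normalized bleach depth, against about 50%. The mobile fraction sets the height, while diffusion sets the time taken to reach half of each curve's own plateau. If photosystem II is still rising at 90 s, we should use its fitted plateau, because the last point would underestimate both its mobile fraction and its half-time.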